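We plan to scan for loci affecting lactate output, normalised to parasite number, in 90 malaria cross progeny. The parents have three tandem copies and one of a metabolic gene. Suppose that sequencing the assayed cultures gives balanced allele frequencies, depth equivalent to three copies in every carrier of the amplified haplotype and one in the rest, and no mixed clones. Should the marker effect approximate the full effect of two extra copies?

Unequal parasite density is the obvious objection, and your normalisation answers it. I would next ask whether the flanks are a fair proxy for a repeat, since arrays can shed units without their markers changing. When progeny do so, the haplotype classes converge in dosage and a real effect fades from the scan. One must then test individual counts within each major-locus genotype.

On your supposition, though, the very cultures being assayed retain their parental counts. The classes differ by two copies, just as the parents do, so none of the contrast is lost. Yes, expect the full average effect, within sampling error, and run the ordinary scan.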